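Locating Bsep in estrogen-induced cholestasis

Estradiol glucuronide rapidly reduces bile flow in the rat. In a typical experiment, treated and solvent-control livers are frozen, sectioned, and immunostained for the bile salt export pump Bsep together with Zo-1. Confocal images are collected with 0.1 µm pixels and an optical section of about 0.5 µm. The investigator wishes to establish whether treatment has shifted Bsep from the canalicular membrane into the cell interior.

Place the membrane windows on the two Zo-1 peaks, and exclude the canalicular center. Sum Bsep over 0.5 µm centered on each peak to obtain M. The next 0.5 µm outward on both sides gives N, and a 1 µm window deeper in each cell gives F. The index M/(N + F) declines as Bsep is internalized.

Although the center seems the natural place to find Bsep, central ratios and inside/total fractions distinguish groups less well. A thin section can traverse either microvilli or open lumen there, whereas balanced junction peaks mark membrane in focus. This explanation has not been tested directly.

Use perpendicular profiles measuring 8 by 0.3 µm from straight, unbranched canaliculi. Accept them solely on Zo-1, requiring peaks 0.8–2.5 µm apart, heights within 15%, a valley below 20% of the lower peak, and flat tails. Retain the 20–30 per image with the best symmetry and valley depth.

Single profiles overlap widely, so compare groups with animals as replicates. Controls should agree with one another, and a positive control should lower the index. Thicker optical sections require fresh validation.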